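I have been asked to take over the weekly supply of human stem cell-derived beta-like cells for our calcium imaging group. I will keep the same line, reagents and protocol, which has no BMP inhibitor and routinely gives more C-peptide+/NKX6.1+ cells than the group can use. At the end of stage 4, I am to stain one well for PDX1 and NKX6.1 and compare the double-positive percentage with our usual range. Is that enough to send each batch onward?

The missing BMP inhibitor makes me pause. In at least one protocol without one, PDX1+/NKX6.1+ progenitors also express the intestinal marker CDX2 and give very few C-peptide+ cells. The double stain looks good even though the differentiation is heading for failure. If I were adopting a new protocol or modifying this one, I would measure CDX2 within the NKX6.1+ cells and take a sister well through endocrine induction before committing.

But that work would be meant to establish whether the progenitors give enough beta-like cells, and I already know that ours do. The line and recipe are staying the same, and the final yield exceeds demand. Even a strong CDX2 signal would give me no reason to abandon them. Nor do I have a shortfall for Noggin to fix, and in some combinations of line and protocol, giving it at stage 2 reduces progenitor formation.

I will keep the protocol, run the usual double stain, and send batches onward when they fall within our normal range.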